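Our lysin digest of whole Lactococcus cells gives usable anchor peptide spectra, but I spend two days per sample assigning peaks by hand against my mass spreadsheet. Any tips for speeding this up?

Let software do the matching, and keep your own time for checking the best hits. I'd turn your spreadsheet into a Skyline target list, which takes about a day and should cut later samples to an hour or two.

First, generate the candidates systematically. Combine your C-terminal peptide, ending at the sorting motif threonine, with each plausible stem length, bridge count, amidation state and degree of cross-linking up to trimers. Include sugars if your lysin leaves them attached, and stems lacking the first alanine, since the lysin or the cells' own hydrolases may cut after it. Import these as molecular formulas with charges of about 2 to 5, so Skyline can check isotope patterns too. Allow 5 to 10 ppm for high-resolution LC-MS data. For MALDI, a short script matching exported peak lists is simpler, with the tolerance set from your calibrants.

For whatever remains, deconvolute to neutral monoisotopic masses with FLASHDeconv or your vendor's software, then subtract the bare peptide mass. Most leftovers fall into families separated by 71.037 Da for alanine, 114.043 or 115.027 for the bridge residue, and 0.984 for amidation. Assign one member and the rest usually follow. If you have MS/MS, filtering for two or three strong b ions from your peptide quickly finds unexpected forms. An open search in FragPipe is better if you work with many different proteins.

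Watch amidation in particular, because it varies in Lactococcus and is only 0.019 Da from an isotope step, so a wrongly picked monoisotopic peak can give a convincing false match. Also flag sodium adducts, and smaller species that coelute exactly with larger ones, which may be in-source fragments.

Test the setup on a sample you've already solved, then save those assignments with their retention times as your library. After that, you only need to inspect new peaks, isomers (such as stems missing an alanine from opposite ends) and the species your conclusions depend on.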